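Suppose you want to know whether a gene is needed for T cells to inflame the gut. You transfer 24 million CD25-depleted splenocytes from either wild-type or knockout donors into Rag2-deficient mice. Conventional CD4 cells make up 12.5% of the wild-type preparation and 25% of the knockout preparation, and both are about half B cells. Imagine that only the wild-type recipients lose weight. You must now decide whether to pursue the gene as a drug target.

Before crediting the gene, multiply the total dose by each fraction. Wild-type recipients got 3 million conventional CD4 cells, and knockout recipients got 6 million. Both got about 12 million B cells.

You might think this strengthens the case, since twice as many T cells apparently did less harm. That would be reasonable with purified CD4 cells. In whole splenocytes, however, about 6 million conventional cells, together with B cells and residual CD25−Foxp3+ cells, can re-establish regulation. Simply doubling the wild-type inoculum might give you the same healthy-looking mice.

So stain both preparations for CD4, CD25, Foxp3 and CD19, and repeat with 3 million conventional cells of each genotype, matching B cell and residual Foxp3+ numbers too. Include wild-type splenocytes at double dose, because the threshold rests on sparse evidence and needs checking in your colony. Follow blood Foxp3 on days 14 and 28, and score colons around day 28, since weight alone cannot establish protection.

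If knockout cells still spare the colon at matched numbers, you have a reason to pursue the target.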